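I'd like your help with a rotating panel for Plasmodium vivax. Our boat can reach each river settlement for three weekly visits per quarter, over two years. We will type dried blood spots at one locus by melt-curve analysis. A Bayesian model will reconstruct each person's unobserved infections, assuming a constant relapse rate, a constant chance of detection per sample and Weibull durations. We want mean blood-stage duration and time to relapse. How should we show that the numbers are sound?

Most people would first discard alternate visits and see whether the estimates move. Agreement would prove little, since both fits could be too short. In simulated single-locus vivax cohorts, this kind of model consistently underestimates both quantities you want. Whether that carries over to melt-curve typing is unsettled, but if it does, your infections will look too brief and your relapses too frequent.

Test it against answers you know. After fitting, simulate a few cohorts on the actual boat calendar, with your detection probability and fitted Weibull shape. Set the true mean duration to your estimate in some and to about triple that in others, and record the true time to relapse. Refit with the same priors and compare both quantities with what you put in.

If both scenarios are recovered, publish the usual estimates and credible intervals. If large errors go both ways, call the quantity poorly identified and give no bound. If the refits run short, the truth could be well beyond your upper credible limits, so publish your figures as probable lower bounds.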